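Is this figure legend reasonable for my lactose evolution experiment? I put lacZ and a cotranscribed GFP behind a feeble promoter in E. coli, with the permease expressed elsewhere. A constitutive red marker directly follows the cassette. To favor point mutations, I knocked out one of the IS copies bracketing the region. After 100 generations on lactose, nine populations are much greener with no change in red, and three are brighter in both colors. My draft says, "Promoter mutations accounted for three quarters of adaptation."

Your colors cannot support that yet. The three with more red probably are amplified, but the other nine may be too.

Knocking out the IS removed the easiest way to duplicate the region. Other duplications need no repeat, and lactose favors those carrying lacZ whether or not red comes along. An endpoint between green and red sounds improbable, but consider the competition. A particular substitution appears at roughly 10^-10 per cell per generation, while duplications usually appear at 10^-6 to 10^-2. Even a much rarer subset can compete if few substitutions improve your promoter enough. After that, the two copies recombine with each other and the array can grow quickly.

Here is how to get a defensible number.

1. Streak the populations and keep a bright colony and one resembling the ancestor from each. Avoid extra passages without selection, or you may lose the copies you are looking for.
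2. Most importantly, do qPCR within lacZ and at a faraway single-copy gene. Take lacZ Ct minus reference Ct, and subtract the ancestor's difference to obtain ΔΔCt. Provided both reactions are about 100% efficient, you have 2^(−ΔΔCt) copies, so −2 would mean four. Replicate the ancestor to establish what counts as one.
3. Read the promoter sequence in each of those clones.
4. Measure green in nonselective medium, where growth differences interfere less. Correct for background and divide the fold gain by the copy count. An amplified clone scoring around one needs no further explanation, while a much higher score hints at a mutation as well.
5. Don't label clones that have neither extra copies nor a promoter change until you have checked further upstream and for trans-acting mutations.

Before publishing, sequence the duplication junctions and move candidate promoter mutations into the ancestor to test them.

Your nine could still include real promoter mutants. That depends on your starting promoter and how much expression the medium demands, and too few loci have been examined to predict the split.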